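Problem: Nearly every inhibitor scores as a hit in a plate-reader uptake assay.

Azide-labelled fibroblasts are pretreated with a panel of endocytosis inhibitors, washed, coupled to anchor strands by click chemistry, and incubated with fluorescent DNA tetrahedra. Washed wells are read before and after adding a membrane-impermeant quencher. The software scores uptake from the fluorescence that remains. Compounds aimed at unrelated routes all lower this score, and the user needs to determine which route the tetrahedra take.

Likely cause: The treated cells may have bound fewer tetrahedra. Covalent anchoring does not guarantee equal attachment after drug exposure, and the score counts any shortage of bound particles as blocked uptake. Expect the quenchable, external fluorescence to be reduced along with the remainder.

Remedy:

1. Recover both signals. Subtract the appropriate blanks and correct for cell number. Take the quenched reading as internal and the amount removed by quenching as surface. Cells loaded in the cold should quench almost to background.

2. Rescore the plate with two numbers per compound: S, its surface signal divided by the vehicle surface signal, and I, the corresponding internal ratio.

3. Keep compounds with I clearly under S as probable entry inhibitors. Mark those with comparable ratios as unresolved, since lost binding could produce their scores. This distinction matters more than the original ranking.

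4. Retest across concentrations, following viability and surface signal. Reject doses that harm cells or nearly abolish attachment.

5. Standardise the buffer and the sequence of additions. Probe spare wells with a fluorescent strand complementary to the anchor to detect uneven loading.

6. Devote a row of vehicle wells to graded amounts of tetrahedra, and graph internal against surface fluorescence. Retain hits that lie below this reference. Dividing I by S cannot replace it, because that assumes uptake is proportional to binding.

7. Challenge the surviving hits with a different attachment chemistry, anchor-free tetrahedra and a binding measurement at 4 °C before assigning a route.

Limits: Support for this explanation comes from a single cell type and particle shape, and the mechanism is unsettled. Drug rankings may differ in fibroblasts, and some systems may accumulate particles outside. If S stays at or above one and cold binding is unchanged, look for another cause, such as poor inhibitor selectivity.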